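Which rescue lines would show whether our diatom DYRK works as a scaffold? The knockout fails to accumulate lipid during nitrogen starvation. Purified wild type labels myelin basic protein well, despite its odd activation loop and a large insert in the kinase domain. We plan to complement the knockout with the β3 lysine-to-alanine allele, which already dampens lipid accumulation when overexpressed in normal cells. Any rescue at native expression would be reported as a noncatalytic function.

Choose your rescue allele by measuring several purified mutants before making any lines. Your scaffold argument requires catalysis to be absent, and a DYRK with those features can keep roughly half its activity after losing the lysine. Rescue could then reflect ordinary phosphorylation. The overexpression phenotype offers no assurance, as strong dominance can accompany considerable activity while nearly dead alleles show none.

Make catalytic-aspartate and activation-loop tyrosine-to-phenylalanine mutants, and alter the odd loop residues, including back to consensus. Test these with the lysine mutant, wild type and a mock purification in replicated, linear reactions containing equal enzyme. From unsaturated bands, compute 100 × (mutant − mock) / (wild type − mock).

Complement with a stable mutant near background, ideally two, and include a wild-type rescue. Compare lipid, transcript and protein levels across the lines. Rescue by those alleles at comparable expression would support a noncatalytic role.

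There is little evidence on how widespread this lysine tolerance is, and generic substrates can mislead, so check a physiological target if you have one.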